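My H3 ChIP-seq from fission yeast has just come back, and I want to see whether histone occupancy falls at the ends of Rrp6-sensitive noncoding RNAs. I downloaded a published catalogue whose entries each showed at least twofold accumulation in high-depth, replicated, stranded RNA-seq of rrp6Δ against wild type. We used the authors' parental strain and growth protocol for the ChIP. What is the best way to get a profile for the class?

A straightforward average of the catalogue will do. Pooling misleads when some listed RNAs lack the defining response in your cells, as can happen with old array calls or another growth regime. Here, sensitive sequencing has already demonstrated that response for every entry, and your cultures match the authors' cultures, so there is no need to confirm them again.

Align the entries at their 5′ ends and then at their 3′ ends, and plot mean H3 signal across 500 bp without length scaling. Compare both plots with those for mRNAs and stable noncoding RNAs.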